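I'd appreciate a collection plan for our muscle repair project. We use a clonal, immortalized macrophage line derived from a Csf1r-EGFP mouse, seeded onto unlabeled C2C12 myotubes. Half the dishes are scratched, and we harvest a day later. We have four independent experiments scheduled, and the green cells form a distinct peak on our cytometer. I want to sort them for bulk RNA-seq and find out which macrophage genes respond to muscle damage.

Set a clean gate for live, single GFP-positive cells, using each cell line grown alone as a reference. That gate is enough to identify your macrophages.

It would fall short if other cell types in the sample expressed the reporter. In whole zebrafish larvae, for example, even at five days, mpeg1.1:GFP labels metaphocytes, neutrophils, and dendritic-like and NK-like cells, all of which transcribe the gene. Removing autofluorescence leaves them in, so macrophage identity needs separate support. In your dishes, only a known macrophage clone carries the transgene, and the muscle cells cannot make GFP. You can follow the ordinary workflow without another lineage marker.

1. Prepare the gating controls. Include scratched C2C12 cultures without macrophages, since damage can raise background fluorescence, and single-color samples for GFP and the viability dye.
2. Harvest scratched and intact dishes side by side. Use the same detachment time, work quickly, and keep the suspensions cold to limit transcription caused by handling.
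3. Pass each suspension through a 40 µm strainer to remove clumps and large myotube fragments, then add the viability dye.
4. Exclude debris by scatter, doublets by pulse shape, and dead cells by dye uptake. Collect the distinct green peak, keeping the same boundaries for both conditions.
5. Reanalyze a small aliquot collected into buffer. Here, the GFP-positive percentage is a reasonable measure of macrophage purity.
6. Sort similar numbers of cells from each sample into lysis buffer. Extract the RNA, check its integrity, and make all eight libraries in one batch.
7. Test scratched against intact cultures with a standard count-based model, including experiment as a blocking factor and controlling the false discovery rate. Treat the four independent experiments as your replicates.

Report the resulting genes as this macrophage line's response to scratch injury in coculture.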